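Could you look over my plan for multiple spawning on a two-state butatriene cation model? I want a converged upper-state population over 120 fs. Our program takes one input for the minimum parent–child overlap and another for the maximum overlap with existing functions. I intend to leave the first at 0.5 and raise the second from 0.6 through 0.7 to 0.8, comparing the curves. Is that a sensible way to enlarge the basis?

Go ahead and raise the maximum overlap, using identical initial conditions and holding everything else fixed. Such a scan misleads in FMS90, where a single number, omax, also sets how strongly a child must overlap its parent. Raising it there rejects useful children and slows decay in this model. Your program has two inputs, so the parent requirement stays at 0.5 and the number you are changing is purely a redundancy limit. Increase it until the population curves agree, and use the value at which they settle.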